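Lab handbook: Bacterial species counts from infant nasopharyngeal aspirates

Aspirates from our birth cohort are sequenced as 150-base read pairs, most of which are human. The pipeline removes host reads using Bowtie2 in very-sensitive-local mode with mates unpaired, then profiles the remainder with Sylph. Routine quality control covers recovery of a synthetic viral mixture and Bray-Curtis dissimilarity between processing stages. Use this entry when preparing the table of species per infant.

1. Prepare default end-to-end and unpaired very-sensitive-local versions against T2T-CHM13, because stringency alone can remove roughly two-thirds of detected species. Require both mates to survive.
2. Use identical Sylph settings, so that only filtering differs.
3. Record each infant's loss as 1 − (sensitive count / default count), even when quality control passes. Rare species barely affect Bray-Curtis, and viral recovery does not test bacterial detection.
4. Tabulate both counts, since the vanished species could be real or spurious.
5. Repeat this for new specimen types, because the evidence covers only nasal samples with Sylph.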